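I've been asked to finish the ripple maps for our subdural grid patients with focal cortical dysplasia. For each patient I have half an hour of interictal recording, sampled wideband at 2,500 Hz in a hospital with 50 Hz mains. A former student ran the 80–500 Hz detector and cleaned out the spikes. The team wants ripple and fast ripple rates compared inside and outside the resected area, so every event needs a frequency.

What matters most is where I measure that frequency. A strong, short 65 Hz burst is broad enough spectrally to trigger the detector, and it would have survived the spike cleanup. If I use filtered snippets or search only above 80 Hz, I'll map it as a ripple. Perhaps a fifth of events are like this, but that figure is uncertain and I need our own.

I'll apply a Stockwell transform to one unfiltered second per event, read power at the maximum of the filtered trace's Hilbert envelope, and search 60–500 Hz.

Each peak must also stand apart from slower activity. Throughout the envelope's half-maximum width, the trough between 40 Hz and the peak should stay below 0.8 times peak power, and the peak should exceed half the nearest maximum below that trough. I'll calibrate these provisional cutoffs on events I review visually.

That gives three maps: gamma below 80 Hz, ripples from 80 to under 250 Hz, and fast ripples from 250 Hz. I'll keep the gamma map, since those events may also mark epileptic tissue.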